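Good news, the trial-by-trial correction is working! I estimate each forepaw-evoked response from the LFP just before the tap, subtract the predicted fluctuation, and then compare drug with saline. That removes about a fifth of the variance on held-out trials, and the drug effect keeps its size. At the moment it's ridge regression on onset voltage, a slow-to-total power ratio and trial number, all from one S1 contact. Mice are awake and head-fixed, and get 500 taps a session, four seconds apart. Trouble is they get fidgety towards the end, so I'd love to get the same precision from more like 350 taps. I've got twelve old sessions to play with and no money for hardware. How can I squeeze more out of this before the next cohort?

My best bet is to tune the slow band in your power ratio. The usual 1 to 5 Hz comes from anesthesia, but waking states differ up to about 20 Hz, and no model can recover what the ratio discards. The target is ambitious, though: matching 500 taps with 350 means cutting the remaining variance by 30%, so explaining about 44% instead of 20%. Tuning alone probably won't get there.

Using the last two seconds, keep 1 to 50 Hz as the denominator and try a few lower limits from 1 Hz and upper limits from 5 to at least 40 Hz. Choose by five-fold cross-validation within each session's training trials. About 1 to 27 Hz is a good start in barrel cortex, but forepaw cortex may differ, so score it against your current band on held-out trials.

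Next, since onset voltage can't tell whether a fluctuation is rising or falling, add the last 200 ms as ten 20 ms bins. Also try log power at 1 to 5 and 30 to 80 Hz over the last second, and a voltage by power ratio interaction, because the same voltage means different things in different states. Use causal filters or cut the data at the tap before filtering, or the response will leak backwards and flatter your predictions. Prestimulus multiunit activity or any movement signal is also worth adding. Other contacts probably add little if yours is near layer 4.

Then tidy the response measure. Averaging over 5 to 10 ms around the usual peak latency, or projecting onto a template, is generally less noisy than picking each trial's peak. Judge that change by the drug effect relative to its standard error.

Before any of this, run your current model on just the first 350 taps of each old session. If the fidgety trials are the noisiest, you may lose much less than the expected 20% increase in standard error. And if differences between sessions or mice dominate your uncertainty, those last taps were buying little anyway.

Compare a handful of models on those shortened sessions, holding out contiguous blocks and choosing the other settings without the test session. Keep checking the corrected effect against the raw one, since a richer model could subtract a drug effect that acts through state.

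If you fall short, try 400 taps, or pilot three-second spacing, which fits about 470 into the time of 350. Check that the response doesn't adapt more, use the same timing for drug and saline, and freeze the pipeline before the cohort starts.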